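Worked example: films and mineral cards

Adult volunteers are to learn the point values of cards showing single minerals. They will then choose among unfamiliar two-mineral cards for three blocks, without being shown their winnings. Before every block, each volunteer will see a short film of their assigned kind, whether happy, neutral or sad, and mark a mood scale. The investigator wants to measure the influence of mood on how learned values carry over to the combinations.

Estimate this influence separately by block. When adults make such choices without feedback, repeated films go on moving mood ratings, but their influence on choices dwindles. Combining three blocks therefore sacrifices about a third to a half of the initial effect, with no warning from the mood scale.

Fit a mixed-effects logistic model containing group (happy 1, neutral 0, sad −1), block (0, 1, 2) and their product, with volunteer as a random effect. Report the group term as the initial effect on mineral choices, and judge persistence from the product term.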